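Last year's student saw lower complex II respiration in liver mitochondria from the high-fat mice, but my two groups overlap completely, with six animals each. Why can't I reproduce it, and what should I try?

My best bet is a difference between cohorts. High-fat feeding can lower, raise or leave unchanged liver respiration, so your result may well be right. I would check these in order:

- Compare diet composition, control diet, feeding duration, sex, substrain and fasting time. Body weight and liver triglyceride will show whether your mice became as fatty as last year's. If not, you may need longer feeding.
- Compare isolation methods. Fatty livers release fatty acids that impair mitochondria, so the earlier deficit could have arisen during preparation. Split one liver and isolate with and without 0.5% fatty-acid-free BSA, skimming the fat and washing out BSA before the protein assay.
- Match the assay. Without rotenone, oxaloacetate inhibits complex II. Use 10 mM succinate, 0.5 µM rotenone and saturating ADP, and run both groups each day. If you add α-ketoglutarate and malate first, compare with glutamate and malate. α-Ketoglutarate can mask a difference in brain mitochondria despite rotenone, probably by favouring oxaloacetate, though liver may differ.
- Check normalisation. Contaminating protein lowers rates per milligram, so compare per unit of citrate synthase too.

Before using more mice, analyse both sets of raw traces identically and compare effect sizes with confidence intervals. Six per group reliably detects only differences approaching two standard deviations, so the two results may not really disagree.

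If frozen samples survive from both years, assay complex II and citrate synthase side by side. If that leaves it unresolved, run one adequately powered, blinded cohort and accept its answer.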